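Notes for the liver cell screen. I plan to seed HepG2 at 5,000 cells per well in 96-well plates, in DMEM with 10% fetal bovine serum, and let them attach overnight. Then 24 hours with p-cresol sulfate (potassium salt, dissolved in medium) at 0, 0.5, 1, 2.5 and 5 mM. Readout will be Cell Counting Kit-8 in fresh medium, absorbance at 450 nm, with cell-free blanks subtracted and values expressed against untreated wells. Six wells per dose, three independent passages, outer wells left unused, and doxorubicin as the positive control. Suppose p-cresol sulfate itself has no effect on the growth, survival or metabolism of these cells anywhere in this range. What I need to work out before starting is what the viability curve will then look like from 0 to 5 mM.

Your treated wells differ from the untreated ones in potassium and osmolality as well as p-cresol sulfate, and the cell-free blanks won't cancel a cellular response to either. At the top dose you add 5 mM potassium, taking DMEM from about 5.3 to about 10 mM. That may depolarise the cells a little, but HepG2 are not excitable, and impairing their growth in 24 hours would generally take several tens of millimolar. The salt also adds about 10 mOsm/kg to a medium of roughly 330, a 3% rise that is comparable to variation between batches. You would probably need something like five to ten times that before seeing osmotic inhibition. Dissolving the salt directly in medium also avoids any solvent effect or appreciable dilution of nutrients.

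The other possible mismatch is compound reacting with the WST-8 reagent in treated wells only. You read in fresh medium, so little will remain, and the sulfate ester has no free phenolic group to act as a reductant and does not absorb at 450 nm.

You should therefore expect a flat curve at about 100% of untreated from 0 to 5 mM, with ordinary scatter of roughly 5 to 10%, no dose trend and no IC50 to fit. Doxorubicin at an effective dose should give a clear drop. The plan can go ahead as written.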